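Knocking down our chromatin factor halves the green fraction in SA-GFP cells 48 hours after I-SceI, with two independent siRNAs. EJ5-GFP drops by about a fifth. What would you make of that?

My best bet is that your factor promotes single-strand annealing (SSA), plausibly by helping resection through chromatin, since SA-GFP needs about 2.7 kb resected. Two siRNAs make an off-target effect unlikely. I wouldn't claim an end-joining role yet, because a drop of a fifth could reflect a general effect on both reporters.

I'd consider these explanations, in order:

1. Resection is reduced. Measure chromatin-bound RPA or native BrdU in S/G2 cells after an hour of 1 µM camptothecin, with siCtIP as a positive control. A purely long-range defect can escape this test, so fall back on the ER-AsiSI qPCR assay, which measures resection at defined distances.

2. Fewer cells are in S/G2. This would hurt SSA more than end joining, so run an EdU and DNA content profile at the time of cutting. If G1 increases substantially, try a shorter or milder knockdown.

3. I-SceI delivery, cutting or GFP expression is lower. This could explain the shared drop, although correcting for it would still leave SSA down by nearly 40%. Normalise to cotransfected mCherry, blot for I-SceI, and check that knockdown doesn't dim cells that are already green. PCR for the repair product will confirm the effect independently of fluorescence.

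4. Annealing or flap removal is impaired. Resection would then be normal, and knockdown should add little to RAD52 or ERCC1 depletion.

The quickest way to separate these is to run DR-GFP alongside the cell cycle profile. With normal cycling and delivery, a drop in DR-GFP too points to early resection. Unchanged or increased DR-GFP suggests long-range resection or annealing, since gene conversion needs less resection. Include siCtIP, which should lower both reporters, and siBRCA2, which should lower DR-GFP and raise SA-GFP.

Collect enough cells for at least 500 green events per sample across three independent experiments, or the EJ5 effect will be hard to judge. Before publishing, rescue the SSA defect with an siRNA-resistant construct.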